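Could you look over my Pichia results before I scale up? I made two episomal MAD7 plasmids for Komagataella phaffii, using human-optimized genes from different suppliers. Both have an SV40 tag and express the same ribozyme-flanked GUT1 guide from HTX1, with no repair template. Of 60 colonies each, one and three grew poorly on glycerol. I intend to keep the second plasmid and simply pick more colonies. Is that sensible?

Counts like these arise when cells keep the plasmid but get little effective nuclease activity. Selection shows only that the vector is present. Both of yours use the SV40 nuclear localization signal, which is fine for Cas9 but generally poor for human-codon MAD7 in K. phaffii. One mutant against three cannot tell you which gene is better.

Replace SV40 in both with the signal from the host protein Set7, fused directly in frame after MAD7 and followed by a stop. If possible, add a third construct that exactly copies a human-optimized sequence validated with Set7. Expect the coding sequences to matter once the signal is changed: some give a modest minority of mutants and others a large majority.

Transform all of them with the same guide, alongside empty vector. Note colony yields, since a shortage suggests toxicity. Score 40–70 unbiased picks per construct on glycerol and sequence several poor growers.

Keep the winning sequence and signal as one unit. Its performance elsewhere is uncertain, so try several guides at each new gene.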